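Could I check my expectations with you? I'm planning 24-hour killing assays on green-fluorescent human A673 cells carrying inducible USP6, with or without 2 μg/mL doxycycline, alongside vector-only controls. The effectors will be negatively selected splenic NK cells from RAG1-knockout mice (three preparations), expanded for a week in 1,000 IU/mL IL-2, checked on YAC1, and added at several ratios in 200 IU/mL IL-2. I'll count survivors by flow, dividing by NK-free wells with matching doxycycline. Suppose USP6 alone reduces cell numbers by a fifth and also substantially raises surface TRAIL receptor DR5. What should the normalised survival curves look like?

All the curves should start at 100% and fall as the NK ratio rises, with the induced USP6 curve most likely falling further. Uninduced cells and both vector conditions should lie close together.

The loss of a fifth cancels because your denominator shares it. If NK cells spare half the targets, you get 50/100 without induction and 40/80 with it. Any separation therefore reflects altered susceptibility to NK cells.

Would mouse effectors notice extra human DR5, though? They would need to express TRAIL, and it would have to work across species. A week in high IL-2 induces TRAIL on mouse NK cells, and mouse TRAIL can activate human DR5, so that should be fine. Twenty-four hours also allows time for death receptor killing.

I'd expect the clearest gap at intermediate ratios, narrowing if perforin-mediated killing removes nearly everything at the top. Its size depends on how much of the killing uses TRAIL, and blocking mouse TRAIL should shrink it if DR5 is responsible.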